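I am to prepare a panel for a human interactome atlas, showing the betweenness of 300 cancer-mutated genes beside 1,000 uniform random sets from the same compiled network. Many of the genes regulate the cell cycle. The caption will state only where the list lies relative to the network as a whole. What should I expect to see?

A list crowded into a few processes makes me pause, because processes have network positions of their own. If I were attributing centrality to cancer involvement, cell-cycle biology could supply part of the gap, and I would need non-disease sets swapped into the same functional composition.

That mistake requires an attribution, though, and this caption only describes. Uniform controls are valid for a descriptive claim, with function left as an untested explanation.

I expect the list to lie above the random sets, as cancer-mutated genes generally do, though I must measure by how much. I'll draw the sets as planned, plot the quartiles, and write that these genes have higher betweenness than typical network genes if they do.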